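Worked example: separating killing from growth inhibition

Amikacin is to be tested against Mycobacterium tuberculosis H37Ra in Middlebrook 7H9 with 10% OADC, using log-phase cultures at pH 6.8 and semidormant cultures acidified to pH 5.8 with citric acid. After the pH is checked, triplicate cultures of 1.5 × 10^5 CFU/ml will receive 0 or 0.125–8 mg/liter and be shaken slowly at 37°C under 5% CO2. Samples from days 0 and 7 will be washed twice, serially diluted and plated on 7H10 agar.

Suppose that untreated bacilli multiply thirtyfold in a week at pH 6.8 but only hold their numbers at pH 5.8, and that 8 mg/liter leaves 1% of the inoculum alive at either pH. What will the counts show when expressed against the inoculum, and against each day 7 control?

I'll start with the actual counts. From 1.5 × 10^5 CFU/ml, the untreated culture at pH 6.8 reaches 4.5 × 10^6, while the one at pH 5.8 stays at 1.5 × 10^5. At 8 mg/liter, both finish at 1.5 × 10^3 CFU/ml.

Could amikacin carried onto the agar make survivors look dead? It would have to remain near an inhibitory concentration, roughly 1 mg/liter. Two washes, each removing even 90% of the liquid, take 8 mg/liter down to 0.08 before any dilution or diffusion into the plate, so I can dismiss that. The survivors are also countable, giving about 150 colonies from 0.1 ml of sample restored to its original volume.

I also wonder about clumping and pellet losses, since both lower mycobacterial counts. However, the day 0 samples and controls are washed in the same way, so much of the loss cancels. Handling might plausibly shift a count about twofold, but it would need a hundredfold selective loss to imitate this killing, or a thirtyfold difference between conditions to account for the gap between the control-based comparisons.

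Against the inoculum, then, I get 1% survival, a 2 log10 net kill, at both pH values. Against the day 7 controls, I get 0.033% at pH 6.8, a 3,000-fold or roughly 3.5 log10 reduction, and 1% at pH 5.8, still 2 log10. The apparent extra 1.5 log10 at pH 6.8 is simply the thirtyfold growth of its control. I would report both comparisons, using the inoculum for net killing and the day 7 control for killing plus prevented growth. At 8 mg/liter, net killing over the week is equal in the growing and semidormant cultures, although that need not hold at lower concentrations.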